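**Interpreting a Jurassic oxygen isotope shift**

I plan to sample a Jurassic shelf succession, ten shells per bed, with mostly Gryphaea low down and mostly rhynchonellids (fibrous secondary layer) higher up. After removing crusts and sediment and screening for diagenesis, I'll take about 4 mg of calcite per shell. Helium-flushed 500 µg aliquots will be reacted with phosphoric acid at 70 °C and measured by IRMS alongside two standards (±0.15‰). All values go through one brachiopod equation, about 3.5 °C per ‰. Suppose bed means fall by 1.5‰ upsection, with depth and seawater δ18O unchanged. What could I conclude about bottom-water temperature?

At 3.5 °C per ‰, a fall of 1.5‰ corresponds to a little over 5 °C of warming, so I want to see what could compete with a signal that large.

My main concern is that the shell type changes along with the isotope values. If rhynchonellids built lighter calcite than Gryphaea in the same water, turnover would look like warming. However, oysters precipitate calcite close to oxygen isotope equilibrium, as does the fibrous secondary layer of rhynchonellids. The large kinetic offsets in brachiopods belong mainly to the primary layer and the outermost secondary shell. Both materials are low-magnesium calcite, so there is no mineralogical offset to speak of. I would roughly allow a few tenths per mil between them, perhaps 0.5‰ including different growth seasons. Erasing the trend would take three times that, in the right direction.

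I also wonder whether the reaction could run short. A 500 µg aliquot yields about 5 µmol of carbon dioxide, which is ample for measurement, and the usual acid dose is in large excess. Powdered calcite digests well within a normal reaction period at 70 °C, and both groups share the same acid fractionation. The 0.15‰ precision is a tenth of the shift, or about 0.5 °C.

Finally, a single equation may misplace the absolute temperatures, but its intercept drops out of a difference. Conventional calcite slopes of roughly 4 to 4.5 °C per ‰ would give 6 to 7 °C, altering the size without changing the direction.

With depth and seawater δ18O unchanged and the shells screened, I would conclude that bottom water warmed by about 5 °C, with a rough allowance of 2 °C for taxon and calibration effects. I would plot the groups separately and compare them wherever they share a bed to refine that figure, but the turnover is very unlikely to explain the shift.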